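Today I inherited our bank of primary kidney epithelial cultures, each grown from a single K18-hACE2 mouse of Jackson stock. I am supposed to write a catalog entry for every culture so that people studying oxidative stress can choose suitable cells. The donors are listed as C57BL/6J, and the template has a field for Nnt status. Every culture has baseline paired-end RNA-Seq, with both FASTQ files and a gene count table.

RNA-Seq picks up Nnt transcripts even from the deleted allele, because only some exons are missing. That makes my gene count table useless for this field. The donor records will not do either. K18-hACE2 has SJL/J ancestry, and Jackson stock can carry intact Nnt, so each culture needs its own call.

I will take exons 2 and 9 from a full-length transcript, making sure that my exon 9 falls inside the deletion. BBDuk can search the FASTQ files for exact 31-base matches, and I will count a pair once if either mate hits. Good support for both exons means the donor was a carrier. Plenty of exon 2 and no exon 9 points to homozygous deletion, while little of either means unknown.

When can I believe a zero? I will multiply that culture's exon 2 count by the exon 9 to exon 2 ratio in similarly prepared carriers, then halve it to allow for heterozygotes. The answer should comfortably exceed five. Borderline calls and zygosity go to PCR before anything enters the catalog.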